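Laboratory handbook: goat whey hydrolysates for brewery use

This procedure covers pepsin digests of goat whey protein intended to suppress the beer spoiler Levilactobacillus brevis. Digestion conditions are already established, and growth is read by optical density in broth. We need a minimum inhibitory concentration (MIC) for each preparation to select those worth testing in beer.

Pepsin is usually stopped by heating, but this can cut lactoferrin digest potency some twentyfold. One heat-resistant peptide, such as lactoferricin, does not make a whole mixture resistant. The effect is unconfirmed for goat whey, so check it.

1. Titrate half the digest to a stable pH 8.0 with 1 M NaOH, which disables pepsin.
2. Hold the rest at 80 °C for 15 minutes, then match pH and salt to isolate heating's effect.
3. Compare MICs across independent digests. Abandon heating if it consistently quadruples them or worse, since that exceeds assay noise.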